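No separate free-DNA peak, so all the plasmid must be inside the lipid particles: that is how I would have misread the capillary electrophoresis described in today's reading. Under conditions suited to mRNA, free plasmid and particles reach the detector together, and the one peak contains both.

The pulsed-field gel chapter makes a matching point. An opened circular plasmid can run level with a linear one, so a band count is only a minimum until specific probes are used. My note on both is that arriving together doesn't make things the same.

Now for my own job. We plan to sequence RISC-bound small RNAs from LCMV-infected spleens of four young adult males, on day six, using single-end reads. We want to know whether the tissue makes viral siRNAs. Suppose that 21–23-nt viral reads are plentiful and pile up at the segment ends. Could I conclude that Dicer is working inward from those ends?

I would be trusting a size class to contain one kind of molecule, and awarding Dicer everything in it. My equivalent of the unseen plasmid is LCMV's abundant 5′-terminal RNA with a non-templated G. It peaks at 20 nt, has longer forms inside my window, stays through RISC purification, and looks largely Dicer-independent. The pile-up could therefore suggest vigorous dicing where there is little.

Position won't serve as my specific probe, because likely siRNAs favour the ends too, and masking would erase both. I need the G. I'll align locally, allow up to three soft-clipped bases, include them in length, and count terminal extra-G reads apart. Before crediting Dicer, I'll want the remaining reads to peak near 22 nt on both strands, and I'll check the terminal 100 nt for 22-nt phasing that no single abundant sequence explains.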